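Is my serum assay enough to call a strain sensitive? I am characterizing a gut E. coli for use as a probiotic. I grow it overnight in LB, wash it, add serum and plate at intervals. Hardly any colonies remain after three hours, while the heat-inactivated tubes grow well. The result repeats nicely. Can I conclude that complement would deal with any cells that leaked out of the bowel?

Best answer: Not yet, because the growth medium can reverse that verdict. Some strains die in serum after LB but multiply in it after M9 glucose. Run both cultures side by side, keeping yeast extract and casamino acids out of the M9, and assay promptly after washing. Divide final counts by starting counts and let the larger ratio decide. Bacteria straight from mouse feces appear to behave like M9 cultures, though few strains have been checked. If you can, test yours from singly colonized mice without regrowing it, especially if the media disagree.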